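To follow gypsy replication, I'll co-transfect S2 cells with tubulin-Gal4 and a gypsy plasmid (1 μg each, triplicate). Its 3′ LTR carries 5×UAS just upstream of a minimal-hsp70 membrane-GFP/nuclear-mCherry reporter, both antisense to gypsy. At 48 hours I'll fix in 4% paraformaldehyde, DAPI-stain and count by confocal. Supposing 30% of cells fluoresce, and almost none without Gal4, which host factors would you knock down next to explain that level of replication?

I wouldn't knock down anything yet, because that 30% doesn't measure replication. Your UAS already sits directly upstream of the minimal promoter, so the plasmid carries a complete Gal4-responsive reporter. Any cell taking up both plasmids can fluoresce without reverse transcription or integration, and 30% is a believable S2 co-transfection efficiency.

Does the antisense orientation protect you? No, because UAS and reporter face the same way and work as their own transcription unit. The dark control without Gal4 only shows that expression needs Gal4. Knockdowns would mostly reveal factors affecting plasmid uptake, expression or survival.

I'd rebuild it so that replication has to bring the parts together, with UAS in U5 of the 5′ LTR and the reporter in U3 of the 3′ LTR, both antisense. Strand transfer during reverse transcription then places them in the same LTR. Run a reverse-transcriptase-dead or primer-binding-site mutant alongside. In your present construct, that mutant should glow about as often as wild type. Once it drops to background in the new one, and PCR confirms the rearranged junction, start the knockdowns.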